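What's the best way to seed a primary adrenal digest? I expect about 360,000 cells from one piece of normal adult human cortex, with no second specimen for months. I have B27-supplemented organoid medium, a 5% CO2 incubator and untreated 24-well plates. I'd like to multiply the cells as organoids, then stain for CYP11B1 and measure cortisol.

Best answer: With any unfamiliar tissue, let the way its organoids originate decide the seeding. Some are the offspring of one vigorous stem cell, which can work inside a gel. Others are congregations of less proliferative cells, and a gel probably keeps those from congregating.

Yours are the second kind. If you default to Matrigel domes, expect adherent growth and the loss of most of your only specimen at passaging.

Give them matrix-free suspension so that they can self-assemble. Make twelve wells low-adhesion with 1.6% Pluronic F-127 in PBS, leave for two hours at room temperature, and rinse twice with PBS. Put about 30,000 cells in each, straight into medium, and change it every three days without discarding the floaters. Do your staining and cortisol measurements by passage three, as growth tails off sharply beyond it.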